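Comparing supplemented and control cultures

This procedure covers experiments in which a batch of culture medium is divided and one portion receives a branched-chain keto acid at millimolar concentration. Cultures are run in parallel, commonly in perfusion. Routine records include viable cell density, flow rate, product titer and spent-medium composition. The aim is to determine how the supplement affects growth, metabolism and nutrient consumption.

The keto acid shares a bottle with riboflavin before either reaches the cells. At 10 mM, keto isoleucine may remove more than half of this vitamin, so a common batch does not guarantee a common supply. That estimate rests on little evidence and must not serve as a correction factor.

1. **Assay riboflavin in every finished medium before use.** This step matters most, because spent medium cannot distinguish prior loss from consumption. Use a labeled internal standard or standard addition to exclude ion suppression. Measure the intact vitamin, as its products may escape detection. Record pH, osmolality and keto acid concentration too.

2. **Reassay cell-free portions under actual storage, feed and culture conditions.** The rate of loss is unknown, so these results must set your hold times.

3. **Address losses larger than assay variability.** Exclude light and add the keto acid at the last moment or separately. Alternatively, replenish riboflavin or include an equally depleted control. Verify by assay, since these remedies are untested. None is needed if levels match throughout use.

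4. **Give each culture its own balance.** At steady state, q = D × (Cin − Cout)/Xv, where D is perfusion rate, Xv is viable density, and Cin and Cout are its measured inlet and outlet concentrations. Deduct chemical loss within the vessel. Substituting the control's inlet inflates uptake.

5. **Test the response with riboflavin restored.** The vitamin supports the TCA cycle and respiration, so a shortage could imitate a keto acid effect, although harm is not established.

6. **Interpret other nutrients with care.** Thiamine forms adducts at 37 °C but remains essentially undepleted. Cysteine forms thiazolidines that probably stay bioavailable, so free cysteine may understate supply. Keto leucine may react with pyruvate.

7. **Screen new formulations fresh at several doses.** Flag signals that track dose with R² above 0.8. Set aside those eluting within 0.1 minutes of the additive, where ionization artifacts can resemble reactions.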